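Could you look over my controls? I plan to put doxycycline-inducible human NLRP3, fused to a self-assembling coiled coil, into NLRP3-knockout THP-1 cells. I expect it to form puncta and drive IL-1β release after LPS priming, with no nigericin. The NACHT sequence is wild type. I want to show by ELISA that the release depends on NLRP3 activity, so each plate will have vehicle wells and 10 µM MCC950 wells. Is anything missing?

Add a second inhibitor, and check MCC950 before making it your control. In immortalized mouse macrophages, NLRP3 fusions that cluster and signal without a trigger can show little or no inhibition at 10 µM, even with an intact binding site and drug present before expression. Your species, tag and cells differ, so that is a reason to test your construct. Here is how I would do it.

1. Set up the fusion at low and high doxycycline, with vehicle wells at each level.
2. Titrate MCC950 from 0.1 to 10 µM. Beside it, run oridonin at 0.5–2.5 µM or CY-09 at 1.56–6.25 µM. Both suppress the resistant mouse fusions dose-dependently.
3. Give the same drugs to cells with wild-type NLRP3 stimulated by nigericin. Inhibition there confirms that each stock is active.
4. Also treat cells expressing a trimerized pyrin domain, which signals without NACHT. Keep only doses that spare it, because a drop in those wells points to effects on priming, viability or downstream steps.
5. Add the inhibitors 30 minutes before LPS and doxycycline. Do not count on a later addition to reverse activity that is already established.
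6. Collect supernatants about 11 hours later and run the ELISA. Calculate 100 × treated/vehicle within each construct and induction level.
7. Before making any claim that the fusion bypasses NACHT, disable its ATP binding with a Walker A mutation. Loss of activity at similar expression means that it still needs NACHT, however flat the MCC950 curve may be.

The side-by-side titration matters most. With your original layout, unchanged IL-1β would leave you without an inhibited control and could persuade you that the release has nothing to do with NLRP3 activity.

Keep MCC950 if it inhibits your fusion. Otherwise, run the main experiment with a dose of oridonin or CY-09 that suppresses the fusion and spares the pyrin trimer.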